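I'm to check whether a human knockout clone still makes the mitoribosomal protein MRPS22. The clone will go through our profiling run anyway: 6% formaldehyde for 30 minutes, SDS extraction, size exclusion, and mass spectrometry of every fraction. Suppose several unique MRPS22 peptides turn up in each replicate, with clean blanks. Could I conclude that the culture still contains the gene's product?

This is a harsh extraction, and those can remove weakly held things and make them seem naturally missing. Warm enzyme treatment to detach macrophages, for instance, lowers their surface CD11b signal, probably by cutting it. My version would be lost association: small mitoribosomal proteins run as monomers in SDS even after fixation that holds cytosolic complexes, probably for want of links.

But that misleads only if I infer assembly from elution position. I'm asking about presence, and we're reading every fraction. Dissociation can move MRPS22 to a later tube, but it can't create its peptides. So yes, I'll run the workflow unchanged and, given that result, report that MRPS22 product remains.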